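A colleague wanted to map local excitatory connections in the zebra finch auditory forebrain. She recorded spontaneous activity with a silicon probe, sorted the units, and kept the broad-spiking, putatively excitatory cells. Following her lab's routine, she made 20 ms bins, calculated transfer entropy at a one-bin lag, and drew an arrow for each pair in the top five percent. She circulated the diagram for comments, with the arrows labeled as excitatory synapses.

The labels are premature, because transfer entropy rises whether a spike makes later firing more likely or less likely. Neither selecting excitatory cells nor conditioning on the target's past prevents this. Many arrows could join anticorrelated cells with no synapse between them.

She should binarize the trains and tabulate each source's state against its target's next state, using 1 for firing and 0 for silence. From those counts, the sign of n11·n00 − n10·n01 gives the direction of the correlation. She should report how many current arrows are negative, discard all negative pairs, and set the threshold afresh. If negatives are common, this can yield several times as many connections at equal precision, outweighing background correction. The discarded pairs do not demonstrate inhibition.

If her spike times are precise and delays vary, she should first scan lags using bins near 1 ms and sign each pair at its cross-correlation peak, since a poorly chosen lag can reverse a real synapse's sign. Sign filtering rests on simulations, and adding the scan is untested, so she should check both on model networks with finch-like firing.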